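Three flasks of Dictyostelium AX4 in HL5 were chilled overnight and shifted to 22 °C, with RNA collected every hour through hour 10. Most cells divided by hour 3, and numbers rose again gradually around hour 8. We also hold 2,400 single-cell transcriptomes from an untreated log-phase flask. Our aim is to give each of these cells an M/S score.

1. Assign hours 5, 6 and 7 to M/S and hour 3 to G2, leaving out everything earlier. Using the conspicuous first wave risks scoring cells backward: growth transcripts are peaking as it ends, whereas the usual M/S transcripts rise mainly ahead of the second wave.

2. Check these assignments, which rest on sparse evidence. Rescale each reliably detected gene so its normalized profile sums to 100%, require maximum minus median to exceed 1.5 median absolute deviations, and record its peak hour.

3. Cluster the untreated cells independently. Compare cytokinesis and growth markers (AUC above 0.8) with each hour's genes by hypergeometric test, using the shared gene universe. Move the windows if the overlaps require it.

4. Fit the contrast with flask as a blocking factor. Score cells by mean scaled expression of significantly elevated genes that peak in the M/S window.

5. Require a decline after the second division and few ribosomal members. Seek PCNA reporter confirmation. Roughly 30% of cells may score high, because late G2 is probably included.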